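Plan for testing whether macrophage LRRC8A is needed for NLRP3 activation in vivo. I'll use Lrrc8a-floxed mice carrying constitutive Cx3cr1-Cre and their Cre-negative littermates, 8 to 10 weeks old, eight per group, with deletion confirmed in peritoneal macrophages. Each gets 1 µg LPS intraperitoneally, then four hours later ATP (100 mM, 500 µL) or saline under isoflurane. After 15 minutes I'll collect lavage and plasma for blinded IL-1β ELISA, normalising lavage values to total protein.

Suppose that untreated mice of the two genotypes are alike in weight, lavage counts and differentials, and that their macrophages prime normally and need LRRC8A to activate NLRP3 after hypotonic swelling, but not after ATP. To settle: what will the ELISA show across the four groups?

I start with what the macrophages will encounter. LPS primes them to make pro-IL-1β, and ATP then opens P2X7, letting potassium out and activating NLRP3. Since the knockout cells prime normally and respond to ATP without LRRC8A, a genotype difference would need something extra to happen in the animal.

Could lifelong deletion have changed the cells that populate the peritoneum? Constitutive Cx3cr1-Cre acts across several myeloid lineages, so it is possible. But an appreciable change in IL-1β would need a substantial shift in the number or responsiveness of the producing cells, and counts, differentials and priming all match. A subtle subset difference is unlikely to be enough.

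I also wonder whether the injection could swell the cells and engage the LRRC8A-dependent route, since 500 µL far exceeds the resident fluid. However, 100 mM ATP with its sodium counterions supplies roughly 300 mOsm or more even in water, and it is hypertonic in saline. Activation by swelling needs a marked fall in osmolarity, so I can set that aside.

I therefore expect low IL-1β in both LPS plus saline groups and a large, similar rise in both LPS plus ATP groups. The rise should be clearest in lavage, with plasma likewise showing no appreciable genotype difference. That would show that macrophage LRRC8A is dispensable for ATP-driven NLRP3 activation in vivo, while leaving its role in swelling-driven activation in the animal untested.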